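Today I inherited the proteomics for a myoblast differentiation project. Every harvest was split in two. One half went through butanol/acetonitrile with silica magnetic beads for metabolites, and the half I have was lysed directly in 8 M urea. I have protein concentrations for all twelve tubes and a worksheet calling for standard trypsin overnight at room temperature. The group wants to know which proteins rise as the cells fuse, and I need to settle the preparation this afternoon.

Overnight trypsin at room temperature is the routine choice, and it falls short on protein aggregated onto silica beads by butanol/acetonitrile. There it sacrifices roughly a fifth of identifications despite tidy cleavage figures, so I would use heat-stable rapid trypsin at 60 °C.

But only the metabolite half touched beads. My half is dissolved in urea, so that concern does not apply and the worksheet stands. I will reduce, alkylate, dilute to 1 M urea, and digest at 1:50 enzyme:protein for 14 hours at 23 °C before acidifying and desalting.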